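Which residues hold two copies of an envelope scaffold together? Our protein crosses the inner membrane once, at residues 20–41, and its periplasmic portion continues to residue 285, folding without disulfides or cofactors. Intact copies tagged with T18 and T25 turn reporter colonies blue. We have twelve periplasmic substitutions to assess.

Color arises when T18 meets T25, producing cAMP until reporter output plateaus. Encounters depend on affinity, local concentration and bridging proteins. Membrane confinement or periplasmic bridges could therefore keep weakened mutants at that plateau.

It follows that exposing affinity differences calls for removing both aids. Attach each tag ahead of residues 40–285 and omit any export signal, leaving the domain in the cytoplasm. Establish a strong wild-type response, then mutate both partners and look for fading without protein loss.

These mechanisms remain unproven, so verify selected calls by crosslinking the intact scaffold.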